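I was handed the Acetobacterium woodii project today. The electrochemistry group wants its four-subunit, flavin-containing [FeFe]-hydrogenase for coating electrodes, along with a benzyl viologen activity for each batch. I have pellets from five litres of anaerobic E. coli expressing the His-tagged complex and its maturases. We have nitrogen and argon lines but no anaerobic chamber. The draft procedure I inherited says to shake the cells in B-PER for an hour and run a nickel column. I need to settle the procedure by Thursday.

The closed bottle is tempting because it keeps air out. But detergent lysis can leave a complex like this with only a few percent of its activity, and my gel could still look fine. Gassing the buffers and samples can protect it well enough during sonication, so I'll sonicate.

First, I'll saturate every buffer with nitrogen and flush the pellets, suspension and extract with argon.

Five litres calls for 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. I mustn't skip the DTT or FMN. The loss could come from detergent, oxidation or escaping cofactor, so the buffer and the probe go together.

I'll pulse at about 20% amplitude, 5 seconds on and 5 off, for up to 40 minutes on the clock, stopping when released protein plateaus. The tip stays submerged under an argon blanket, and ice water keeps the sample below 10 °C.

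Next I'll spin sealed tubes at 20,000 × g for 20 minutes at 4 °C and load straight onto nickel resin equilibrated in the same buffer minus FMN.

Do I need dithionite? Some hydrogenases reportedly fade faster without it. I'll check that the resin tolerates it, then run portions with and without a fresh addition.

For both extract and eluate, I want activity per milligram. I'll follow benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen-saturated control, starting with 20 µg of purified enzyme. Hydrogen evolution from reduced methyl viologen will be my confirmation, though neither assay proves activity with natural partners.

The case for sonication rests on one enzyme, and ours might tolerate detergent. If anyone wants B-PER back, I'll split a pellet and compare specific activities with identical additives.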